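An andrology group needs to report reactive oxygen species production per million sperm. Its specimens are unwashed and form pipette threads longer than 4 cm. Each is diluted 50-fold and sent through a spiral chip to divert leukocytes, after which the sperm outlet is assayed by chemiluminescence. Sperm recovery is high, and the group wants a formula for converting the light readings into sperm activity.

Recirculate the sperm fraction before assaying, starting with four passes and discarding each inner output. Light comes from sperm plus residual leukocytes, whose number is L0 × c1 × … × cn, the starting count times each pass's retained fraction. In viscous semen, early fractions can approach one despite normal sperm focusing, possibly because gel displaces large cells outward. One or two passes condition the fluid, and only subsequent factors become small. This rests on limited bead evidence, so count leukocytes after every pass. Divide blank-corrected light by millions of sperm only once the leukocyte contribution is negligible.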